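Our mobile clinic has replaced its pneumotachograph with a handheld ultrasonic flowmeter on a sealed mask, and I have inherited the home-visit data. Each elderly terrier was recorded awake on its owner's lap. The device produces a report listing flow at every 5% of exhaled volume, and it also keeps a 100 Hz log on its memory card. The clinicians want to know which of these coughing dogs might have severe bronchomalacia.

The report is spaced by volume, and that worries me. If a terrier spends half its expiration releasing the last twentieth of its breath, all that time falls between two rows. Severe bronchomalacia can produce just such a burst followed by a lingering tail, with no scoop in the loop. Changing the sensor doesn't change this, so I'll work from the memory card.

First I need five to ten consistent breaths per dog. I'll check the baseline and find out whether the firmware rounds small flows to zero, which could make a tail look like a pause. I'll also set my own breath boundaries, closing each expiration only when a sustained inward flow begins.

Then I'll graph flow over time and rule a line at one quarter of peak expiratory flow. The interval between the downward crossing and the end of expiration, as a share of total expiratory time, gives the low-flow fraction. Healthy dogs should spend only a sliver of expiration there, whereas severe cases may spend most of it.

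My second graph will show unexhaled volume over time, where I'm looking for an exponential-looking fall. I'll divide the area beneath it by the product of tidal volume and expiratory time, then multiply by 100. A straight decline scores 50%. I'll also divide peak expiratory by peak inspiratory flow, expecting the initial push to raise it.

The clinicians will get each dog's medians, flagged if the fraction exceeds 0.14 or the area is at most 31%. Before sending them, I'll revisit marginal or discordant results and make sure the shape recurs without mask slippage or resting pauses. Loops can go in an appendix, since bronchitis may scoop them.

These thresholds rest on little evidence, so I want them checked on this device against blinded bronchoscopy. They may miss milder disease or flag other causes of cough, and an unflagged dog could still have collapse.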